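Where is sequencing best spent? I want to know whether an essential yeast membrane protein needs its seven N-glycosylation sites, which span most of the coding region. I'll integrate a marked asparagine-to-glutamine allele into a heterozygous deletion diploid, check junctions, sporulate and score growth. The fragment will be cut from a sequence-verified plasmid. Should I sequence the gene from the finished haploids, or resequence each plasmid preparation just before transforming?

Best answer. PCR errors in the fragment are what people usually fear, but you're cutting yours from verified DNA. The step to watch comes later, when a string of well-separated changes meets an intact version of the same gene. Some changes can then be overwritten, probably by recombination or repair, and no amount of checking the starting material will detect that.

Your diploid keeps all seven original sites on its other chromosome. A haploid could inherit the marker together with one or two restored sites, grow well on the strength of those glycans, and persuade you that the protein needs none.

Sequence the haploids. An allele can lose mutations on the way in, even though the markers swap and the junctions are right. Prepare genomic DNA from haploids of several independent transformants, and cover the whole gene, especially sites close to the fragment ends or distant from the marker. Treat mixed peaks as a sign of a possible extra wild-type copy, and name each strain for the substitutions it really has. If you can't retain all seven, use a centromeric plasmid bearing the full allele and native promoter. Recover deletion haploids that carry it, confirm the sequence, and grow them beside a wild-type control on that vector.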